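Injury can extinguish the very signal by which a cell is scored, so the worst affected cells drop out of the tally.

When a fluorescent reporter virus fuses and kills cultured cells, some stay attached but stop glowing. A fluorescence count calls these advanced infections uninfected, which is why cultures are fixed at or before peak brightness.

Similarly, sensory neurons heavily loaded with a gene delivery vector can lose the counterstain used to recognise them, possibly through disrupted protein production. Counting only stained neurons omits some of the strongest recipients.

**Exercise**

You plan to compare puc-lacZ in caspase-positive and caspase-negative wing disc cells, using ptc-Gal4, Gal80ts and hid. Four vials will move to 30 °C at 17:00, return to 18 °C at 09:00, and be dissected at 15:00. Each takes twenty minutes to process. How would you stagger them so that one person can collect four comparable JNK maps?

**Solution**

Like the fused cells and overloaded neurons, the caspase-positive cells are being judged by a signal they may no longer hold. This 16 h pulse leaves them depleted of puc-lacZ, probably owing to apoptosis. All four maps would falsely confine JNK activation to survivors.

Earlier fixation helps, as with the virus, but this particular reporter is barely induced at the end of a 6 h pulse. Adding 6 h of recovery reveals it in dying and surviving cells alike. Rebuild the timetable accordingly: warm the first vial at 07:00, cool it at 13:00 and dissect at 19:00, with the others following at twenty-minute intervals.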